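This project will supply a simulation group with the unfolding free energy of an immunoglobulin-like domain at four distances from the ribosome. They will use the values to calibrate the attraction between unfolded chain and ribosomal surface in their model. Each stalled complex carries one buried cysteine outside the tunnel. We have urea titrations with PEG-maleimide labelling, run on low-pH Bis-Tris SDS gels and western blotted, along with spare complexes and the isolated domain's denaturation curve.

Band assignment will precede any calibration. Despite SDS, peptidyl-tRNA can run faster after incubation at intermediate urea concentrations. A box at constant height would lose that signal, distorting the midpoints and passing the error into the model.

For each construct, we will repeat the series without PEG-maleimide, digest part of each incubated sample with RNase A, and run both portions together. A dip that gives way to a level free-chain row depends on the tRNA and will not be scored as cleavage, release or unfolding. Remaining differences will prompt checks of digestion, proteolysis and gel distortion. The effect is documented for only one protein system, so these controls will establish its extent in ours.

We will then box resolved bands lane by lane and calculate f = labelled/(labelled + unlabelled) within the linear range. Because ribosomes dissociate at higher concentrations, only points below about 3 M will enter the fit, f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT], baseline a, amplitude b and midpoint C. The modellers will receive mC, with a note that m was fixed at the isolated domain's value.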